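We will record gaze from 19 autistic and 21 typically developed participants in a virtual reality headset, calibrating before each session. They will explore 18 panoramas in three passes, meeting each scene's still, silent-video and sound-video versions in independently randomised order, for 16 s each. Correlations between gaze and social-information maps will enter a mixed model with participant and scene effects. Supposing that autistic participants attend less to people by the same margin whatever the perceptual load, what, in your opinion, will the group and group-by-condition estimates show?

Let's start with what the correlation responds to, which is how closely gaze overlaps socially informative regions. Familiarity could change that, because by the third pass we may be looking past people to the background. To mimic a load effect, though, familiarity must be tied to condition. We have randomised version order independently, so even if the groups habituate differently, that spreads across all three conditions. With 18 scenes and 40 participants, chance imbalance should be small, and we can include pass and group-by-pass terms.

We should also consider tracking error, which weakens correlations. Worse tracking in one group could add to the gap, but calibrated errors of roughly a degree or two are small beside most people in a panorama. Creating an appreciable interaction would need much larger errors or ones that vary with condition, and we have no reason to expect either.

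If the margin is truly constant, we should see a negative group estimate for autistic participants and group-by-condition estimates near zero. Motion and sound may raise both groups' scores, but the lines should stay roughly parallel. Whether the group effect reaches significance depends on its size, and the interaction's confidence interval will tell us how much load dependence we can exclude.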